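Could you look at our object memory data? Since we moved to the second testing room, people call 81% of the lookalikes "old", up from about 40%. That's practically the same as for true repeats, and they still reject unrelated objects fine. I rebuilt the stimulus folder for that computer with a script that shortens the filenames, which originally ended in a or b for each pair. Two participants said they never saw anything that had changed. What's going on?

Most likely your script removed the a/b ending, so both members of each pair got the same name and one overwrote the other. People would then see the identical picture at study and test, making "old" the correct answer. That fits the lures matching the repeats, the normal rejection of unrelated objects, and the two participants' comments.

To check, take a few lure trials from a second room log and open the study and test images on that computer. Then compare the folder with the original. About half as many paired images points to overwriting. If the counts match, compare checksums, since one picture could have been copied under both names. If the files really differ, check whether the trial list or loading code now points to the same member twice. Only if different images are actually appearing would I look at display size, resolution and whether the instructions still explain that similar pictures don't count as old.

Pause testing in that room and save a copy of the faulty folder, script and logs. Then copy the original stimuli across unchanged, with their original trial lists. If you need shorter names, use something like 001a and 001b, and keep a lookup table. Add a startup check that every lure file exists and has a different checksum from its studied partner, and run through the task yourself before the next participant.

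If the duplication is confirmed, those trials can't measure lure discrimination, so exclude the affected sessions from that analysis and report why. Should only some pairs have collided, you may be able to keep the intact ones, although 81% suggests few survived. Recognition of repeats against unrelated objects is probably usable, with the caveat that these people saw a different test list. The first room's data are unaffected. Replace the lost participants with new people, or use a fresh image set if you have to invite them back.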